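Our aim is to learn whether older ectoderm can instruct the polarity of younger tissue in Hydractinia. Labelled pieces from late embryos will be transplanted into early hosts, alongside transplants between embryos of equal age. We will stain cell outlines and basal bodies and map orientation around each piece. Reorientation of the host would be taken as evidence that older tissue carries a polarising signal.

Score every transplant's integration in three dimensions before opening the basal body channel. Reconstruct actin surfaces from uncompressed embryos and flag raised tissue, rosettes or smooth margins wrapped in elongated cells, relative to unoperated ectoderm. In Clytia, such grafts can act as aboral poles with long reach on their own. Older tissue that merely heals worse could thus appear to signal.

Report flagged frequencies by donor age, and test the hypothesis on flush, unflagged pieces only. Measure atan2(Δy, Δx) from apical centroid to basal body, provisionally classing offsets below 1 µm as unpolarised. Compare circular means and spreads inside, oral to, beside and aboral to the transplant, with the embryo as the unit.

Log distance from the oral Wnt3 source as well. In Clytia, core polarity knockdowns reverse only aboral neighbours, and proximity to Wnt3 hides even that, so negatives near the source will carry no weight.

The Clytia evidence is sparse and may not transfer, which our age-matched transplants will help check. A pole around well-integrated older tissue, absent from those controls, may be real.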